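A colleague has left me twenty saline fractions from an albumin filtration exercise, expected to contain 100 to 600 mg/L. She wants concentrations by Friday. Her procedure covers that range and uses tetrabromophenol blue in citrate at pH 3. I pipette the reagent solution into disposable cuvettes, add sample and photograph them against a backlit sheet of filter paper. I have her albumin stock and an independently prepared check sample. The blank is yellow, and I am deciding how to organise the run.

Is there any reason to move away from pH 3? There would be if I were drying this dye and its buffer into the paper. In that format the dipstick pH can give a needlessly shallow calibration, and I would start at pH 4 and tune the buffer strength. But my paper only diffuses the light. The reaction stays in solution inside a cuvette, where the citrate sets the pH in the ordinary way. A yellow blank is what I should expect, so I'll follow her recipe.

1. I'll prepare a saline blank and standards at 100, 200, 300, 450 and 600 mg/L, using one batch of reagent for everything.

2. I'll set up standards, fractions and the check sample in triplicate with her stated volumes, staggering additions so that each gets the same incubation time.

3. I'll fix the phone and cuvette holder in place, shut out room light and lock exposure, focus and white balance. The red channel must stay below saturation for the blank.

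4. After checking each cuvette for bubbles and fingerprints, I'll photograph it in the same position and average the red values over a fixed central area.

5. I'll calculate log10(blank red value / sample red value), plot it against concentration and fit the straight region, checking the residuals for curvature.

6. Each concentration will be (response − intercept) / slope. Fractions above the usable range will be diluted in saline and repeated, with the dilution factor applied afterwards. I'll flag any below the lowest standard.

7. I'll reread a blank and a freshly timed middle standard at the end to check for lighting drift.

If the check sample meets her acceptance limits, I'll send the means and their spread. If it fails, I'll examine my dilutions, timing and lighting, then repeat the run.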